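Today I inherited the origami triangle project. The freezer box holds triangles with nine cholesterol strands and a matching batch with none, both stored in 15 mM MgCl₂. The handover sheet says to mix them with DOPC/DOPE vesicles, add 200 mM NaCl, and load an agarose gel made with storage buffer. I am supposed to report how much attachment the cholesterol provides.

That magnesium worries me, since it could bridge bare DNA to the headgroups. The added sodium will disperse in the wells, so I cannot count on its protection. I need magnesium gone from triangles, vesicles, agarose and tank.

I will wash both batches into 50 mM HEPES, 500 mM NaCl, pH 7.6, prepare vesicles to match, and use plain 0.5× TAE for an ice-cooled gel. Not every lab finds that this works. Before reporting anything, I will image the washed triangles and check that the cholesterol-free band is unaffected by 500 µM lipid.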